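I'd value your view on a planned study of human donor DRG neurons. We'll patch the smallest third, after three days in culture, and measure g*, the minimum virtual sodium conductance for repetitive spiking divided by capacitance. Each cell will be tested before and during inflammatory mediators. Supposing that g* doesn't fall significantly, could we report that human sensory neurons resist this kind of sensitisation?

Differences between donors would be most reviewers' concern, but your paired measurements keep those baseline offsets out of the comparison.

My concern is that one end of a population is standing in for all of it. A subgroup that already lies close to the stimulated state changes little, and so can pass for insensitive.

Your smallest third may be such a subgroup. In animal DRG, small neurons are nearly at their tipping point before exposure, and their modest fall in g* is easily missed. Medium–large neurons fall by around half or more to a similar endpoint. Whether human cells follow suit needs checking, but you risk announcing a species difference that comes from cell selection.

Add larger, transiently spiking neurons and analyse them separately, setting the size boundary from your own material. Return to −65 mV and redetermine rheobase in each condition, then find the conductance giving more than three spikes at rheobase. Report baselines and absolute falls, scoring zero when mediators alone suffice. A low baseline in small cells, with a clear fall in large ones, would support this explanation. Without that comparison, claim only that you detected no shift in small neurons.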